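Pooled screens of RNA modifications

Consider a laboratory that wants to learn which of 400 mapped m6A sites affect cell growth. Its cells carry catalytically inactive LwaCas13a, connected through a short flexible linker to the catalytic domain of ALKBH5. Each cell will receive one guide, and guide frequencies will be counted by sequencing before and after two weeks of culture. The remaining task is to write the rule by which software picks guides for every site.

The decisive detail is the isolated catalytic domain on a short tether to LwaCas13a. This construct has a very narrow reach and should be aimed directly over the methylated base. A rule that leaves the base unpaired, to suit ALKBH5's preference for single strands, risks filling the library with inactive guides. Their unchanged counts would then be misread as evidence that the sites are dispensable. The long reach reported for full-length ALKBH5 on dCas13b belongs to that construct.

The software should list every 28-nt window containing the target adenosine, discard those that are not unique, and keep two or three per site. With the adenosine at 0, the window from −14 to +13 is a reasonable first choice. Each spacer is its window's reverse complement.

Include non-targeting guides, and repeat the screen with the inactive H204A fusion, because occupying a site can itself obstruct reader proteins. Since the overlap requirement has been only narrowly tested, check overlapping and flanking guides at a few sites with a site-specific methylation assay before synthesising the library.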